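A fluorescent sensor for the signalling protein TC10 reads almost fully active in attached cells, but falls to baseline once they are lifted with trypsin. Whether lost attachment or another action of the enzyme is responsible is unknown. Either way, proteins that switch TC10 off would appear ineffective.

Handling can also raise a reading. Sealing a recording pipette onto a cultured neuron sends a calcium wave through some of its neighbours, which fire too readily for several minutes. Each preparation changes the cells before observation begins.

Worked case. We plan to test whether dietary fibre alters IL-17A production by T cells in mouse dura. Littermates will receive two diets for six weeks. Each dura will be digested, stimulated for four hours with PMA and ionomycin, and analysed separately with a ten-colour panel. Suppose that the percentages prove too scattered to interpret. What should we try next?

Here also, a disruptive step comes just before the assay and may determine what the cells can do. Digestion occupies the position of trypsin or the pipette, probably leaving cells ill-equipped for prolonged stimulation. Fewer survivors mean noisier percentages, which could conceal a dietary effect. A 10% result carries about three points of counting error with 100 cells, against one with 900.

Neurons recover if one waits, but no equivalent wait is established for dura. Instead, stimulate the tissue whole and digest it afterwards, an order that one laboratory reports, without figures, to improve viability substantially. Use 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Then digest for 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Compare live CD4+ counts under both orders before repeating the diets.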